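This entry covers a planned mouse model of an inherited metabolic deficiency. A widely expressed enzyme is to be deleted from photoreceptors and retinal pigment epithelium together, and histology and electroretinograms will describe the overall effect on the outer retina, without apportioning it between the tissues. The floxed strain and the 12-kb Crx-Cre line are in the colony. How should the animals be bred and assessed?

A conditional knockout's phenotype arises from all the tissues in which Cre removes something needed. That causes trouble when a defect is to be assigned to photoreceptors alone. For example, in mice lacking HSP90α, deleting HSP90β with the 12-kb Crx-Cre produces whorls and poor growth, whereas the 219-kb BAC-Crx-Cre preserves growth and early layering, with most outer segments failing to form. The BAC line is the default for photoreceptor questions about widely needed functions because it shows no detectable recombination in pigment epithelium.

This project calls for deletion in both tissues and asks only about their combined outcome. The 12-kb line recombines in both, so it fits.

1. Confirm that the breeders carry the 12-kb construct. Both lines can be recorded as "Crx-Cre", and the BAC line would miss one of the intended targets.

2. Breed Cre-positive homozygous floxed animals, with Cre-negative littermates and Cre-only controls. These separate the effects of deletion from those of the floxed allele or transgene.

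3. Stain eye sections for the enzyme, and inspect photoreceptors and pigment epithelium individually. The model requires loss from each, and protein remaining in the inner retina can obscure photoreceptor loss on a whole-retina blot.

4. Examine structure while outer segments are developing and again later. A late sample alone cannot distinguish something that never formed from something that degenerated.

5. Record electroretinograms in knockouts and age-matched controls. These give the functional outcome of the combined deletion.

6. Monitor weight and teeth during routine care. The line appears to act in the brain, and its HSP90 double knockouts are small with misaligned teeth, although that does not establish the same outcome for this enzyme.

7. Name the construct and both target tissues in the report, so that readers know what the model represents.

Set up the cross with the 12-kb line already in the colony.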